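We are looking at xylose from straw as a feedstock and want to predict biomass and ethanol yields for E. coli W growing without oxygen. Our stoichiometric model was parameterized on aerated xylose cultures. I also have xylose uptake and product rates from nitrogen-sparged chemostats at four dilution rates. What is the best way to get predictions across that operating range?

Refit ATP maintenance before predicting, because aerobic fits absorb errors in respiratory ATP yield. For K-12 on glucose, the total is about 70 mmol/gDW/h in fast aerobic growth but a nearly constant 20 anaerobically. Carrying yours over could understate biomass yield, although your strain and sugar need their own numbers.

For each chemostat, close oxygen, fix measured growth and succinate secretion, and adjust total maintenance until minimum xylose uptake matches observation. Regress those totals on growth rate. The slope replaces growth-associated maintenance, and the intercept replaces non-growth-associated maintenance. Labs disagree on this pattern, so validate against withheld acetate, ethanol and formate rates.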